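In at least one chikungunya replicon, a self-copying viral RNA that cannot spread between cells, a double-alanine mutant gives wildtype-like reporter signal in mosquito cells, low signal in mouse cells and only background in human cells. However, wildtype sequence appears in the mosquito cells. In at least one line, the RNA goes from almost all mutant at 24 hours to mixed at 48 and almost all wildtype at 72. The usual reading, that the residues are dispensable in mosquitoes, risks sending you after a host factor on the strength of signal from the wrong genome. Neither the reporter nor a polymerase-dead control reveals the change.

The likely explanation is that wildtype genomes mask a defect shared between hosts, although substantial replication by the mutant itself in mosquito cells remains possible. The wildtype probably arises by reversion, but trace contamination of the input is not excluded.

Wildtype appears in mosquito lines with and without working RNA interference. As infectious virus, the same mutant is fully replaced by wildtype in mouse cells within 48 hours, even though its weakly replicating replicon shows only mutant sequence there at that time. Some other alanine mutants keep their mutations over that period as virus in mouse cells, and others stay inactive as replicons even in mosquito cells. With other mutants, cells or viruses, allow for takeover.

1. By default, treat signal from a mutant that works in only some cells as being of unknown origin. Save RNA alongside your reporter readings. Sampling at 24, 48 and 72 hours is a workable schedule.
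2. Run RT-PCR and Sanger sequencing across the mutation on 48 to 72 hour RNA from the cells that give signal. Include the input transcript and a control without reverse transcriptase, and inspect the traces for mixed peaks.
3. If wildtype peaks appear, do not report the signal as mutant fitness. First try repeating from a fresh, verified clone. Sequence the repeat too, since a fresh clone does not prevent reversion.
4. If only mutant sequence appears, it could be leftover input. Confirm by quantitative RT-PCR that RNA levels clearly exceed the polymerase-dead control, then sequence the remaining coding region for compensatory changes.

Before calling a stable mutant's defect host-specific, compare how well wildtype amplifies in each line, and allow for differences in culture temperature. Call residues dispensable, or pursue a host mechanism, only once you know that the RNA that replicated is still mutant.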